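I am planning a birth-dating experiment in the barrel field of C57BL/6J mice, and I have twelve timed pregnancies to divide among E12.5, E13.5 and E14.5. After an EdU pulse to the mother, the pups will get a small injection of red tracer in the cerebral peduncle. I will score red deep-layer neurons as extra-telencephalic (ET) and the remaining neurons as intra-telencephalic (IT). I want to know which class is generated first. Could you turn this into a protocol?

The most important change is to give IT neurons a label of their own. A small peduncle injection mainly marks neurons born on E13.5 and misses essentially all of the smaller E12.5 cohort. Your scoring would put that cohort in the IT column without evidence, and IT production could appear to start first for that reason alone. Callosal tracing misses these cells too, so you also need an unclassified column.

1. Assign four pregnancies to each date, counting the plug morning as E0.5. Give each female one intraperitoneal EdU pulse of 50 mg/kg.
2. At postnatal day 5 (P5), fill the corpus callosum with 0.5% green fluorescent cholera toxin B subunit. Use two sites, 1.0 and 1.4 mm behind bregma and 0.5 mm lateral. Spread 460 nl per site over depths of 1.05–1.35 mm, no faster than 9.2 nl per second. In pilot pups, confirm after two hours that the tracer is confined to the tract.
3. Put 27.6 nl of red tracer into the opposite peduncle, on the side you will count.
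4. Collect brains at P10 and reject poor fills. Expect green in most upper-layer and layer 5A neurons and roughly 30% of those in layers 5B and 6, with almost no double labeling.
5. For each color and layer, count traced EdU-positive neurons per section at each date. Divide each value by the sum over the three dates.

Expect ET births to peak at E13.5, with deep-layer callosal births overlapping them but falling later overall. Callosal filling is a workable way to identify IT neurons, although it has not been shown to classify more accurately than exclusion.

Should your conclusion depend on the untraced cells, stain for NeuN, TLE4 and CTIP2. Neurons mostly carrying the last two are presumptive ET, and thalamic tracing is worth trying for confirmation. For your main result, compare the red and green curves and report the untraced neurons as unclassified.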